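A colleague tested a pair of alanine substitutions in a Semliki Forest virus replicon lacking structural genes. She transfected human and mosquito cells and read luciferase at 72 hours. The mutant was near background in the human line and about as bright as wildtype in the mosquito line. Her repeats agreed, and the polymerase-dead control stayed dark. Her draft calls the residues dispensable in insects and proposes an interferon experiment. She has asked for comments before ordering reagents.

The draft assumes that the glowing mosquito cells still contain mutant RNA, and that needs testing first. The viral polymerase makes errors, and a rare genome that regains wildtype sequence can dominate by 72 hours even though it cannot spread. Her dead control cannot reveal this, and repeats may agree because the same selection happens each time.

She should postpone the interferon work and rerun the transfection, keeping some input transcript and collecting RNA with each reading at 4, 12, 24, 48 and 72 hours. After removing template DNA, she should amplify across the substitutions by RT-PCR, include a reaction without reverse transcriptase, and sequence the input and all samples with signal.

The mosquito chromatograms matter most. At every changed base, she should calculate the wildtype fraction as wildtype peak height divided by the sum of peak heights. The consensus will hide mixtures and partial revertants, and Sanger traces may miss anything under roughly 10 to 20 percent. She must also confirm that replicon RNA is well above the dead control. If it is not, leftover input could obscure what replicated, and she should use later samples or the negative strand.

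If wildtype increases over time, the substitutions carry a cost in mosquito cells as well. She should report reversion and withdraw those luciferase values as estimates of mutant fitness. She should then repeat from a freshly isolated, verified clone, because trace contamination gives the same pattern and is especially plausible when several bases must change.

If the alanines remain, overlapping amplicons across the replicon will show whether compensatory changes arose. Tolerance requires both an unchanged sequence and early kinetics like wildtype. Even then, she should compare wildtype amplification between lines, since a general defect may drop below detection in the less supportive one.

Evidence for such takeovers is limited, and their frequency is unknown. Her own RNA will show whether one happened here.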